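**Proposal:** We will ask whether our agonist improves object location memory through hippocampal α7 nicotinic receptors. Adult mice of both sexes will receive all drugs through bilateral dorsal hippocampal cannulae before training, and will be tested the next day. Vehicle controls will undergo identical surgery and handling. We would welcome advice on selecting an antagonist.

**Review:** Most readers will worry that surgery affects memory, but your controls undergo it too.

I looked instead at whether the antagonist will meet its receptors, since a shielded target can appear unresponsive. Bacterial curli fibres in gut tissue can withstand an acid treatment that dissolves them in culture, possibly because debris protects them. Likewise, systemic methyllycaconitine (MLA) at 10 mg/kg may bind only about 16% of mouse brain α7 receptors, leaving a negative result undecided. Laboratories differ on this, so a systemic study should check occupancy and select accordingly, perhaps taking NS-6740 at about 98%.

That shortfall arises in passing from blood to brain, and your cannulae deliver beyond that boundary. MLA is therefore appropriate. Infuse a conventional local dose shortly before the agonist, and run the usual four groups: vehicle, agonist, MLA, and both drugs together.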